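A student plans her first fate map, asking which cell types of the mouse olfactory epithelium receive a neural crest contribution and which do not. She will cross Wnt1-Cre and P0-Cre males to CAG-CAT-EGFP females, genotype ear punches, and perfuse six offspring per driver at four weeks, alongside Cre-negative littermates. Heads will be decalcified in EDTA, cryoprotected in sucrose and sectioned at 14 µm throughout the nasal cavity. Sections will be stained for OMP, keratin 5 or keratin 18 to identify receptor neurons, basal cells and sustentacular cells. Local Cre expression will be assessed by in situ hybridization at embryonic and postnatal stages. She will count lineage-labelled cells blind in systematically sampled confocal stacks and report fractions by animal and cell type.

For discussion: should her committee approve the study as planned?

For a cell to appear green at four weeks, it or an ancestor must have made Cre and excised the CAT cassette. The cell must also still be transcribing EGFP after weeks of division and differentiation, and the protein must survive processing. Because the student wants to identify cell types both with and without a crest contribution, dark cells need to be as interpretable as green ones.

A placodal cell that briefly expressed either driver would be permanently mislabelled as crest. Two different drivers and in situ hybridization across stages address this reasonably, although a short burst could escape detection. Crest-derived ensheathing cells lie just beneath the epithelium and might be mistaken for basal cells, but confocal stacks with keratin 5 should separate them. Processing is also unlikely to erase the label, since fixed EGFP generally tolerates EDTA and sucrose.

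The harder problem is what happens to the reporter as a correctly marked cell matures. CAG-CAT-EGFP is a randomly integrated transgene, and its nominally ubiquitous promoter can be weak or silenced in particular cell types, though labs' findings on such labelling gaps in the olfactory epithelium disagree. A green basal cell could produce a neuron or sustentacular cell that remodels its chromatin, turns down the transgene and loses its inherited EGFP within days. That descendant would be scored as having no crest ancestry. Both drivers share the reporter, so they would agree on the same wrong answer. Cre-negative littermates reveal only background and leakiness, while green ensheathing cells prove expression only in ensheathing cells.

The committee should approve the study with one addition. She should recombine the same reporter in the germline using a deleter Cre, process those animals identically at four weeks, and measure the green fraction of each cell type throughout the cavity. Absence of label should count against crest origin only where this control labels nearly every cell. Whether this line actually goes silent here is uncertain, but it is quite clear that the present controls would miss that risk.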